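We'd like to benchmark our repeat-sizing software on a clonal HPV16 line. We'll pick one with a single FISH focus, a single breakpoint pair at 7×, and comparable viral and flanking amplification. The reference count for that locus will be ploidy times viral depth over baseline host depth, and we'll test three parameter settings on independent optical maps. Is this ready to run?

Your reference is measured per cell, but your software answers per locus. Those quantities diverge whenever some material sits outside the known location.

Here that could be a virus-only tandem array, which shallow sequencing probably overlooks because it has only two host junctions. Your reference would be too high, and correct software would appear to undercount.

None of your three criteria excludes this, so split the total first. At the benchmarking passage, run a viral-probe Southern, checking for episomes with a non-cutter. With a single cutter, take the junction bands' fraction of signal and multiply it by total copies. Then classify about a hundred virus-positive fibers by two-colour fiber-FISH, retaining those without flanking signal. Adopt the corrected reference if the longest alternating arrays support it.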